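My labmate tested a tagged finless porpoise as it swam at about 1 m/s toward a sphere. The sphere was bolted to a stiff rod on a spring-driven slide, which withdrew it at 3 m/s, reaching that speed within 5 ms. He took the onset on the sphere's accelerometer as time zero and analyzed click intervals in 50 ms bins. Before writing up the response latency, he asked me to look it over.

An echolocating animal learns of movement through changes in the echo, whereas an accelerometer registers any jolt or tilt. The two disagree when a slack line has to tighten and rotate a sphere before drawing it away. Sensor onset can then be about 100 ms early, and zero belongs at the reversal of range on the animal's echogram.

Here the sphere is bolted to a stiff rod. It has no slack to lose and cannot swivel, so its first acceleration is already a retreat. It also exceeds the porpoise's speed within 5 ms. Onset and range reversal are therefore closer together than the roughly 10 ms accuracy of picking a reversal by hand, and the gap is far smaller than one bin.

His time zero is sound, and he should go ahead with it. The latency is the first bin after onset in which the share of increasing click intervals rises above chance. His write-up should describe the mount and the withdrawal speed, since the result applies to fast escapes and gentler movements may bring later responses.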